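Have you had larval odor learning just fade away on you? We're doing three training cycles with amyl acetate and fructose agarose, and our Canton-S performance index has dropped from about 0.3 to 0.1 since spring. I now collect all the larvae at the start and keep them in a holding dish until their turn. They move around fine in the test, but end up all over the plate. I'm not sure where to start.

I don't run experiments myself, but I'd start with the holding dish. Larvae waiting there get progressively hungrier and may dry out or sit in water, any of which could affect learning while leaving crawling intact. Go back to collecting each batch from the food just before training, taking feeding third instars and rinsing briefly.

Plot your existing scores against running order. Good early scores and poor late ones would implicate holding. Then alternate fresh and held larvae over several days, aiming for ten to fifteen reciprocal pairs each, since individual scores are noisy.

The next suspect is the odor, especially as they end up scattered. Test untrained larvae, which should approach amyl acetate. If they don't, use a new bottle, fresh dilutions and clean containers, and check that odor isn't building up in the room.

If attraction is normal, check the reward with a split plate of fructose versus plain agarose. The usual concentration is 2 M. Pour fresh plates without overheating the sugar. Weak preference can also point to staging, because warmer conditions since spring could mean your usual collection day now gives larvae close to wandering. Log the temperature in both the incubator and the test room.

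If fresh larvae pass both checks and still score 0.1, have a colleague run your stock alongside Canton-S from another lab to separate handling from a stock problem.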